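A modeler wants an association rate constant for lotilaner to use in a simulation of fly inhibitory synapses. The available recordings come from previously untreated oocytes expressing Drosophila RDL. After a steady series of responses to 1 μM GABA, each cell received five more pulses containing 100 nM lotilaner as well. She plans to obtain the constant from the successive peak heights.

Current reflects what bound drug does as well as how much has bound, and an allosteric antagonist can initially enhance it. Pure block gives I/I₀ = 1 − b, where b is the blocked fraction, so no binding rate produces a ratio above one. That accommodates fipronil, which inhibits immediately, but lotilaner here gives about 1.3 first and 0.7 afterward. Allowing a fraction p with fractional gain g gives I/I₀ = 1 + gp − b. Peaks alone cannot separate these terms, and the mechanism is untested. Therefore, normalize each pulse to the last control, check for this sparsely documented overshoot, and report that time course instead of a binding constant.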